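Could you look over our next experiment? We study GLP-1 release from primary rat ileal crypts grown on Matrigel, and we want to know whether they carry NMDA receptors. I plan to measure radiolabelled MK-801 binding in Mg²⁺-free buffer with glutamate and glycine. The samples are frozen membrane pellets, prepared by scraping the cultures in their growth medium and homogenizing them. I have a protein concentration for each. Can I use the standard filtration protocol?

Measurements on plated crypts depend on the cells staying in the well, and living crypts can detach quickly in Mg²⁺-free buffer. Your samples are already membranes when they meet that buffer, so they have no attachment to lose.

Go ahead with the standard protocol. Wash the membranes, incubate equal amounts of protein with radioligand, glutamate and glycine until equilibrium, then filter, rinse and count. Subtract nonspecific binding measured with excess unlabelled MK-801, and express the remainder per milligram of protein. Include brain membranes as a positive control.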